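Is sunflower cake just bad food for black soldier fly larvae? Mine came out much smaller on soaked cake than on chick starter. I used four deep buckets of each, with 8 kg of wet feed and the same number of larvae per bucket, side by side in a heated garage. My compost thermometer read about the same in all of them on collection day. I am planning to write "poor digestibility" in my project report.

Writing "poor digestibility" could blame nutrition for damage done by heat. Wet feeds in deep buckets warm themselves at different times, and a gap of 20 °C can vanish by collection day. For now, say that earlier temperatures are unknown and either explanation could hold. Next time, push that thermometer into the centre of every bucket daily from setup, and weigh some larvae too. See whether growth falters during or after a hot spell. If the diets' temperature curves differ, your weights reflect both the food and the conditions it produced.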